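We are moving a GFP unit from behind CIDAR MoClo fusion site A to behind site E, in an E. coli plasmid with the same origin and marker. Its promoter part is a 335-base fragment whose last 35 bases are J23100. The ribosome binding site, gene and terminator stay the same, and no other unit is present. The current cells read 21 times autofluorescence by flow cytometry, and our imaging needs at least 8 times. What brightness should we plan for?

Start with how the reading arises. Cells contribute autofluorescence a and reporter signal s, so relative brightness is B = (a + s)/a. It follows that s = a(B - 1). If a move reduces expression f-fold, only s shrinks, and the new brightness is 1 + (B - 1)/f.

The value of f depends on what the move changes. RNA polymerase touches the promoter and a few dozen bases upstream of its -35 box. When a minimal promoter directly follows an assembly scar, the scar lies in that region, and exchanging it can make f ten or more.

Here, the fragment carries 300 bases ahead of J23100. The exchanged scar is far outside the contact region, and the polymerase meets the same DNA in both plasmids. The origin and translation signals are also unchanged, so take f to be about 1.

The expected brightness is therefore 1 + 20/1, or about 21 times autofluorescence, comfortably above the required 8. Assemble the plasmid as usual, confirm it with your routine checks, and proceed to imaging.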